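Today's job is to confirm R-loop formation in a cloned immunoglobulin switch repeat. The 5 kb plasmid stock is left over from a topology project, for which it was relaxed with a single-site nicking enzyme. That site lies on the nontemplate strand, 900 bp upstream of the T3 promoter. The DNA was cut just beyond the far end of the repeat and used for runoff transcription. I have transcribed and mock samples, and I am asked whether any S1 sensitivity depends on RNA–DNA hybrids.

The nick sits 900 bp behind the promoter, in DNA that the polymerase does not cross on this linear template. Position matters because an R-loop starting at a nontemplate nick has a loose flap that can pair with itself. RNase H can then expose a template gap and increase S1 breakage. Here, a long stretch of duplex separates the nick from any hybrid in the repeat. The displaced strand is continuous and should zip back, so I will use the standard control.

I will first find an S1 dose that barely cuts the mock sample, since S1 can cut opposite any nick. Then I will incubate both samples with or without RNase H, follow each with or without S1, and run a native gel. Separate aliquots will show whether RNase H abolishes the S9.6 antibody supershift.

Slow, S1-sensitive material that requires transcription and disappears with RNase H will support R-loops. Faint fragments mapping to the nick, equally strong in the mock sample, will count as background.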